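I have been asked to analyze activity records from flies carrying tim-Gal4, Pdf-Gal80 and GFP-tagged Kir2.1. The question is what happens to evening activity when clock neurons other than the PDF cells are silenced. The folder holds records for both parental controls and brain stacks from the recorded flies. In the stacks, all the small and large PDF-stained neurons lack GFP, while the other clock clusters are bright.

Records like these reflect whichever cells have more Gal4 than their Gal80 can block. A line named for a marker can supply too little in that marker's own cells, and then I would try Gal80 from a co-expressed gene. That failure would show as GFP in PDF-positive neurons. Here the tag is on the silencer itself, in the very flies recorded, and both PDF groups are dark. Pdf-Gal80 is doing its job against this driver. I will keep the genotype and compare evening activity with both parental controls.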